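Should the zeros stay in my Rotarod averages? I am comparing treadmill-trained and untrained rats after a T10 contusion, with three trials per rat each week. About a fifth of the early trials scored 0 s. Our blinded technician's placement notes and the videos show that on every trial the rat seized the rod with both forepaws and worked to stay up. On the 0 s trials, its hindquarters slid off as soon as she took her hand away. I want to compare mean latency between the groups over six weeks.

Keep the zeros, and average all three trials for each rat in each session. Then compare the groups with your usual repeated-measures analysis, for example a mixed model with group, week and their interaction as fixed effects and rat as a random effect. Inspect the residuals, since the early scores are bunched at the floor.

Zeros become misleading when some injured rats do not try. An animal that never grasps the rod, lets go without effort or jumps may be quite capable of walking on it. Scoring that trial as 0 s mixes willingness with ability, which adds variance and shrinks group differences. Such trials need their own code and a blank latency.

Your notes and videos settle this, because every rat gripped and struggled on every placement. A rat that pulls with its forelimbs while its hindquarters give way is showing the very deficit you set out to measure, so 0 s is its correct score. Removing those trials would discard your worst performances and exaggerate early recovery. State in your methods that all trials were attempted, and go ahead.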